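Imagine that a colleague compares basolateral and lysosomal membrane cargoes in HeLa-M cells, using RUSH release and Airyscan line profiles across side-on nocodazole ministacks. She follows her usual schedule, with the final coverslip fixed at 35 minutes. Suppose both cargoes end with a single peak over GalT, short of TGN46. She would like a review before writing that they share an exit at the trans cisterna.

She should carry both chases to 60 minutes at 37 °C before writing that sentence. In HeLa-M ministacks, both classes of cargo can look arrested at the trans-Golgi and overlap TGN46 later.

Line profiles do not remove the ambiguity, because an unresolved peak can hide two flanking pools. Hers might combine cis cargo with cargo already in the trans-Golgi network (TGN). Alternatively, much of it might leave the trans cisterna while a slower remainder continues.

Not every laboratory sees the same progression, so she should check each cargo at 25, 40, 60 and 90 minutes with cycloheximide, quantifying ER and Golgi signal along with peak position. Her claim concerns the route, which also calls for immuno-EM at 25 and 40 minutes. That can reveal hidden TGN pools, though not budding sites.

A cargo that remains at GalT after the ER and cis pools clear merits a matched immuno-EM test of trans-Golgi exit. If either passes GalT with substantial Golgi signal remaining, she should leave the shared-exit claim out.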